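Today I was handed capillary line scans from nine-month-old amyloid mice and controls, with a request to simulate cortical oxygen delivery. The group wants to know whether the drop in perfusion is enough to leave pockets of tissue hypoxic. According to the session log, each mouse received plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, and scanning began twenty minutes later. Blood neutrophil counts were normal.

If I feed these flows straight in, I will probably predict too little hypoxia. Normal counts tell me that the neutrophils survived, but they may have become less adhesive. A labelling dose can improve flow in amyloid mice, apparently by freeing plugged capillaries. Controls have hardly any plugs, so injecting everyone cancels nothing.

I need the untreated deficit as my input. The low-dose evidence is slim and findings vary between labs, so I should check our own colony. I will ask for age-matched mice of both genotypes, scanned in the same vessels before injection and through our usual imaging window, with vehicle controls for drift.

That gives me the fractional rises a in amyloid mice and w in controls. From our observed fractional deficit d, I can estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). I will compare that with the new animals' baseline gap and carry its uncertainty through the simulation.

If no mice are available, I won't borrow a correction. I will label the oxygen maps as post-antibody and probably optimistic.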